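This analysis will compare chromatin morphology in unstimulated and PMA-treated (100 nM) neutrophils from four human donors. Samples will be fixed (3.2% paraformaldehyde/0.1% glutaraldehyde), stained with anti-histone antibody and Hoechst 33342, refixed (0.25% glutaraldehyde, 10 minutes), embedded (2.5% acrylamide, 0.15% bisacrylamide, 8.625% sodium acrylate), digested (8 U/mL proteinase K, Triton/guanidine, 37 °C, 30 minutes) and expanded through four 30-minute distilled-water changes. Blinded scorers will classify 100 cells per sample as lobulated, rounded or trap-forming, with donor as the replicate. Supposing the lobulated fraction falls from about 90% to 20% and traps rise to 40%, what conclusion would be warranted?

Let's start with what the scorers see: fluorescence from DNA-bound Hoechst and histone-directed label retained in a swollen gel. Glutaraldehyde refixation anchors the antibodies, and digestion lets the sample expand. Some Hoechst may wash out, and expansion dilutes both signals, but we are scoring shape, and the anchored label provides a second outline.

Could processing make something that looks like a trap? Incomplete digestion or uneven swelling could tear or smear nuclei. If PMA did nothing, though, we would see similar damage in both arms. Instead, 90% of unstimulated cells keep their lobes through the same procedure. Turning 40% of fixed nuclei into clouds and strands only after PMA would take a large, selective artifact, which is much less likely than the expected response to 100 nM PMA.

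What else could give a spread-out signal? Glutaraldehyde autofluorescence gives haze, but would hardly mimic strands positive for both DNA and histone. Decondensed chromatin still inside a cell is a closer mimic, so we should reserve the trap category for chromatin clearly spreading beyond the cell body. Borderline cells could shift between rounded and trap-forming without affecting the loss of lobulation.

We can conclude that, in these four donors, PMA causes marked loss of nuclear lobulation and chromatin decondensation consistent with neutrophil extracellular trap formation. At the sampled time, about 20% of scored cells remain lobulated, 40% are rounded and 40% show trap morphology. These images do not establish the pathway or whether every rounded cell would later release a trap.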